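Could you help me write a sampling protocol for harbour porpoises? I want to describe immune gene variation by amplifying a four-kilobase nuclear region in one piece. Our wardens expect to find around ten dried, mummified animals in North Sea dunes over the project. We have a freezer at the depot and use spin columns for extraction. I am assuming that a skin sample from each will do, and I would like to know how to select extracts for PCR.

The usual approach is to take skin and select the most concentrated extracts, but that can leave you with abundant DNA too broken to span four kilobases. Mummified dolphins give their largest and purest yields from skin and their longer fragments from frozen muscle. The additional disruption and digestion that skin requires may contribute.

That finding comes from common dolphins on Portugal's west coast and a single column kit, and results are mixed across labs. Your species and climate are different, so I would build a check into the protocol.

First, ask the wardens to cut a large block of muscle from below and behind the dorsal fin, reaching the deep layers. They should bag it and freeze it at −20 °C, and put a piece of skin in 96% ethanol. Anyone unable to reach a freezer should put the muscle in 96% ethanol too.

Second, have them preserve both tissues both ways for the first three porpoises. Extract the four sets using one digestion time.

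Third, compare the extracts on an agarose gel and with a cetacean-specific PCR of about your target length. Give the PCR the greater weight, since microbes could supply the large fragments on a gel. Switch from frozen muscle only if another set amplifies better.

Fourth, extract the other animals and size each extract by electrophoresis. Quantify them to set up reactions, but do not read concentration as a sign of integrity. Dolphin muscle ranges from barely detectable to roughly 100 ng/µL, so be ready for weak extracts, and distrust absorbance ratios under about 20 ng/µL.

Finally, return to the spare tissue for any failures. A larger starting amount is the first thing to try for poor yield, and a deeper cut is worth trying for poor length.

Send the wardens out for both tissues, and amplify from each porpoise's most intact extract.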